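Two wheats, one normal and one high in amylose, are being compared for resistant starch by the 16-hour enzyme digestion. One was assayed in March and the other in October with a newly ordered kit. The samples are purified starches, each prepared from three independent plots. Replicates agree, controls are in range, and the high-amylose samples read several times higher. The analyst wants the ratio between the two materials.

The assay counts whatever escapes digestion, so write each reading as M = R × f, where R is the reading with a reference α-amylase lot and f is the lot factor for that sample. Then M₁/M₂ = (R₁/R₂) × (f₁/f₂).

In wheat wholemeal, f can reach about two despite passing controls, and it varies between flours even within one run.

These samples are purified starches, for which f appears close to one, on limited evidence that a rerun could check. The last term therefore drops out. Divide the dry-weight means as usual, and report the starch ratio with its confidence interval.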